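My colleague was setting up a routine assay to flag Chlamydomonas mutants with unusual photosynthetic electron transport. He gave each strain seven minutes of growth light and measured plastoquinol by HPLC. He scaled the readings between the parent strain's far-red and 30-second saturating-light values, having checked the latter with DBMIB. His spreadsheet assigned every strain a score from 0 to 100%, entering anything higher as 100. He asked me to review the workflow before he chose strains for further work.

The most important change is to remove the cap and compare strains by the reduced fraction of total plastoquinone. Brief saturating light reaches only the rapidly accessible pool and may leave about half the total reduced. Several minutes of ordinary growth light can bring that to about two-thirds, probably through exchange with storage pools. DBMIB agreement sets no limit on this slower process. A parent and a very different mutant could therefore both be entered as 100.

The assay should run as follows.

1. Collect 10–15 million cells per glass-fiber filter and illuminate every strain for the same time.
2. Prepare references for each strain and growth condition, since the parent's may not transfer. For F_ox, use ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹, checked with 20 µM DCMU. For F_red, use 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, checked with 5 µM DBMIB added one minute beforehand.
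3. Grind each filter in dry-ice-cold ethyl acetate while its light is still on.
4. Split the extract and reduce one aliquot with 5 mM NaBH₄. Divide the untreated plastoquinol signal by the treated signal to obtain F.
5. Present F first, with both references and the spectrum, intensity and duration.
6. Calculate 100 × (F − F_ox)/(F_red − F_ox) as a supporting index. Propagate reference errors, because the denominator is small. Values above 100% indicate reduction beyond the calibrated pool, and exchange may affect lower values too.
7. If the references are in doubt, use two-hour dark incubations. Aerated cells should lie near F_ox and anoxic cells near F_red. Avoid validating with the fluorescence parameter qL, which can stay high despite strong reduction.
8. For strains that overshoot, run a time course and measure total plastoquinone per cell. Exchange has only been inferred, and a rising total would point to a contribution from synthesis.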